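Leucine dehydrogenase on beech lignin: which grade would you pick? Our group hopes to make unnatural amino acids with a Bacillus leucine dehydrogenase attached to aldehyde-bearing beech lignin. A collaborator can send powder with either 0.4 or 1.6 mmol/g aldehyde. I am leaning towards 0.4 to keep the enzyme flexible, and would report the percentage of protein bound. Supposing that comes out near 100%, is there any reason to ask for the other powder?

Yes, ask for both. With lysine dehydrogenase on aldehyde-functionalized birch lignin, sparse aldehydes give far less recovered activity than dense ones, although nearly all the enzyme binds to either. Your pairing is different, but do not assume that sparse is better or that bound means active. Offer equal enzyme loads to equal masses of both powders, wash them, and divide each solid's total activity by the activity offered. I would expect the 1.6 mmol/g powder to win. Keep whichever is more active, and try a polyethyleneimine coat on it as your first route to further gains.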